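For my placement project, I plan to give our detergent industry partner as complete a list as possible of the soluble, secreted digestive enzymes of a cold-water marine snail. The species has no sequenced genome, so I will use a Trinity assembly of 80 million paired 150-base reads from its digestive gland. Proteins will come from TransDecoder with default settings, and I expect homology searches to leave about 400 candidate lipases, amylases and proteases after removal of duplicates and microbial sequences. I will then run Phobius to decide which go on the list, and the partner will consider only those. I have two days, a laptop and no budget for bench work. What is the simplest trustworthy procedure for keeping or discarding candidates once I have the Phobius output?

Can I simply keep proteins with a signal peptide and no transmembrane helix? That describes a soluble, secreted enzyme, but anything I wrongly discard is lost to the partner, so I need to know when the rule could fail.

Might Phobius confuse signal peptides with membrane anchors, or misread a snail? Secretion signals are broadly conserved, so the species worries me little. Telling a signal from an anchor, though, depends on where the sequence begins. If TransDecoder starts too early, the hydrophobic core sits too far in and may be reported as a transmembrane segment.

Would the ORF labels warn me? Not reliably, because an upstream in-frame ATG gives a complete label just as the true start does. I need to question the start of every candidate showing an early helix without a signal peptide.

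What will I do, then? A short script will cut each back to the last methionine preceding its helix, and I will submit those sequences to Phobius again. Any that now show a signal peptide join my first-pass positives, and only then will I exclude proteins that still contain helices. I will reject other negatives, except truncated or untrimmable ones with secreted homologues, which I will list as unresolved.

How sure am I? The work easily fits two days, but I cannot predict the yield, and some rescues may be artificial. I will therefore mark them and confirm that the removed segment is not conserved in related enzymes.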